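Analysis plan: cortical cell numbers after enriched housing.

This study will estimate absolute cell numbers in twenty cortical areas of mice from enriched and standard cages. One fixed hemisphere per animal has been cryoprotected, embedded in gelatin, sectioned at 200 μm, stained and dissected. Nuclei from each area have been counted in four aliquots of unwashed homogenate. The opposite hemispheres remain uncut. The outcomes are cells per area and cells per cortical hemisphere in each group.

The usual analysis multiplies nuclear concentration by suspension volume and sums the areas. This assumes complete recovery, whereas sectioning and microdissection can leave totals 25-30% short despite consistent aliquots and no visible loss.

We will therefore dissect and count each uncut cortex whole, matching its outer limits and white matter treatment to the sectioned side. For every mouse we will compute F = intact total / sum of regional counts, and multiply its regional counts by F before calculating group means. Tables will give raw counts, factors and corrected counts.

We will examine the consistency of F across animals and housing groups, and compare intact totals with independent counts that share our anatomical definition. Agreement between corrected sums and intact totals is automatic and will not count as validation.

If an intact hemisphere is unusable, we will borrow a factor of 1.4 and flag the result as an estimate. Because that value has limited support, we will carry a range of at least 1.25-1.6.

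The correction assumes hemispheric symmetry and uniform proportional loss. It cannot repair losses specific to an area or cell type.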